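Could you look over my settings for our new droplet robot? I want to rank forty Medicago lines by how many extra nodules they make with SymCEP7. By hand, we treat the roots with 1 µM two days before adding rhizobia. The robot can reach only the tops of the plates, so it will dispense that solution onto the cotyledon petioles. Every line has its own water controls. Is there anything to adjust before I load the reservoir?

Change the reservoir to 10 nM, or you may rank your lines by inhibition. Delivered to petioles, 1 µM cuts and slows nodulation, 100 nM shows no effect, and 10 pM to 10 nM increases it. The peptide probably reaches its receptor much more easily from there.

First have the robot dispense water and every tenfold dilution from 1 µM down to 1 pM on your reference line and a few others, since their ranges may differ. Judge each against water, then screen at a promoting dose, starting by the time you add rhizobia.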